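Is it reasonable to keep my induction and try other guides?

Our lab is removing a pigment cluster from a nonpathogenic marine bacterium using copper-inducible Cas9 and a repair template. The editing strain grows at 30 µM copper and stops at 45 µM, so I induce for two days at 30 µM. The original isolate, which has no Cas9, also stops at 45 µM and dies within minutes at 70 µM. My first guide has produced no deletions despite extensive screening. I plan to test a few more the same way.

That is reasonable. When Cas9 expression is what stops growth, cells can often survive one generation at several times the arresting dose, and this may rescue an apparently inactive guide. Your Cas9-free isolate, however, stops at the same concentration and dies quickly just above it. Copper itself sets your limit, so a strong pulse would kill the culture. Stay at 30 µM and try the new guides. Screen about 300 colonies each for a 95% chance of catching a 1% event, and verify candidates by flanking PCR and sequencing.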